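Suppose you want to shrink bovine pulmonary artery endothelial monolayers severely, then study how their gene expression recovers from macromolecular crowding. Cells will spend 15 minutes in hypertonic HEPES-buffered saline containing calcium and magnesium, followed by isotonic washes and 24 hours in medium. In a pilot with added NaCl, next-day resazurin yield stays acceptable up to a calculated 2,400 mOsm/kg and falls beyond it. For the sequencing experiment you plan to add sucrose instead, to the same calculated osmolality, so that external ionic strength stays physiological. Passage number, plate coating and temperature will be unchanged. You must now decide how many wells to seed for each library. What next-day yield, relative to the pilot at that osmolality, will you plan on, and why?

The pilot puts 2,400 mOsm/kg at the edge of tolerance, so even a modest increase in real stress could cost many cells. That figure is calculated, and about 2,100 of it comes from added solute. I need to know whether the two solutions would actually withdraw water equally.

Sodium chloride at this concentration behaves slightly below its ideal particle count, making the pilot roughly 2,250 mOsm/kg. Sucrose departs in the opposite direction, because it is heavily hydrated. At about 2.1 moles per kilogram of water, its osmotic coefficient is near 1.2, bringing the total to roughly 2,800. The sucrose treatment would therefore be about a quarter stronger than one that was already borderline.

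Keeping external ionic strength physiological could spare membranes some injury and reduce salt loading before the washes. However, the ions inside the cells still concentrate as water leaves, and sucrose offers little opportunity for volume recovery through salt uptake. I doubt that the benefit will cancel the deeper shrinkage.

This solution is also dense and viscous, so it will drain slowly, prolonging exposure and inviting rougher washing of shrunken cells. That pushes yield in the same direction. Sucrose taken up by pinocytosis can swell lysosomes, but fifteen minutes should load little. Calcium and magnesium remain available for attachment, HEPES is common to both treatments, and residual sugar should not disturb resazurin a day later.

I will plan on about half the pilot's next-day yield and seed twice as many wells per library, mainly because the true osmolality will exceed the tolerated limit. Results differ between laboratories, however, on whether sucrose harms such cells more than NaCl at the same calculated osmolality. I will prepare the sucrose by mass of water, since making it by final volume would be far harsher, and run one small resazurin plate before committing the sequencing cultures. I am fairly sure that yield will be lower, but one half is only a planning estimate, because the steepness of the decline beyond the limit is unknown.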